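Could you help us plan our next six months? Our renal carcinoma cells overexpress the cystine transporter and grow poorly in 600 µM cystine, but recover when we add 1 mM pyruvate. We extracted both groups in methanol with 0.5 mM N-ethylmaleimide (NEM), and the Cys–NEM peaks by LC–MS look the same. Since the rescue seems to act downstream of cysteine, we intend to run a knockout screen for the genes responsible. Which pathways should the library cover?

Hold off on the library, because your data cannot place the rescue downstream of cysteine. Pyruvate binds cysteine reversibly as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC). Even mild NEM pulls that cysteine back out, so Cys–NEM reports free plus bound cysteine and can completely hide a fall.

Instead, extract without NEM and measure 1DC and 3GC, the irreversible conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate, respectively.

1. Plate parallel wells for plain extraction, NEM extraction and cell volume.
2. For standards, react 2.5 mM labelled cysteine separately with each triose phosphate at 1 mM for one hour at 37°C. Quench with ten volumes of NEM solvent (80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7).
3. Wash cells twice with ice-cold saline. Scrape each six-well-plate well into 500 µL of plain 80% methanol, or NEM solvent for the comparison wells.
4. Spin at 17,000 × g for five minutes at 4°C and vacuum-dry 350 µL.
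5. Reconstitute in 40 µL of 80% methanol per µL of cell volume, vortex and respin. Reserve an unspiked aliquot for 2MTDC, since the standards carry NEM, then spike equally.
6. Run HILIC, monitoring both conjugates at m/z 192.0336 and 2MTDC at 190.0180 in negative mode, and Cys–NEM at 247.0747 in positive mode. Match retention and fragmentation to the standards, because carboxyethylcysteine is isomeric with the conjugates.
7. Divide each conjugate's area by its standard's and calculate fold changes.

Check that the conjugates rise across 50–800 µM cystine and fall with 0.5 µM erastin. These checks matter because the surrogates have limited validation and give only relative, slowly responding values. Measure triose phosphates and conjugates in spent medium too, since altered supply or export confounds the comparison.

Lower conjugates, higher 2MTDC and undiminished Cys–NEM indicate sequestration, which could explain the rescue without any downstream gene.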